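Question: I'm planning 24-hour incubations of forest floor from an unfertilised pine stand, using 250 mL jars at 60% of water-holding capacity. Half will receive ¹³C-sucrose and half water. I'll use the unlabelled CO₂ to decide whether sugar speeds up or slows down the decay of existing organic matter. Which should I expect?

Best answer: You would be judging decay through a metabolism that your treatment also feeds. Whenever a treatment changes how a readout is produced, the readout can part company with the process. In cell biology, a drug that removes a cofactor can also raise production of an introduced protein, possibly hiding that protein's weaker binding to chromosomes.

Your vulnerable step is respiration. Microbes may burn sucrose in place of native carbon while continuing to attack organic matter for nitrogen, so you could see less unlabelled CO₂ and wrongly infer protection.

In spruce organic layers, glucose can depress native respiration while multiplying gross nitrogen mineralisation. For pine and sucrose that is only a suspicion, so test it with parallel ¹⁵N pool dilution. Add 3 mg N per kg as ¹⁵NH₄Cl to matching jars of both treatments, and measure extractable ammonium and its enrichment at 0, 4 and 24 hours. Agreement between the fluxes strengthens your conclusion. If carbon goes down and nitrogen up, report them as decoupled.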